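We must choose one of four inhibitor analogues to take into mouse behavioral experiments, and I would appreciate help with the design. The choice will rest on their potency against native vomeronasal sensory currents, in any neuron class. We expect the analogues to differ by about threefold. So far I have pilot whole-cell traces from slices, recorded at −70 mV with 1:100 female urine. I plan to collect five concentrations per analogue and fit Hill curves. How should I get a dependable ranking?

Your ranking depends on measuring partial block accurately, so change the stimulus before collecting curves. Dilute urine evokes just a few picoamperes. Intermediate doses would differ by amounts comparable to noise, and the fitted potencies could fall in the wrong order.

Use freshly diluted 10 nM 17β-estradiol 3,17-disulfate (E1050), in focal 5 s pulses at −70 mV. Plan on about 500 pA in responsive apical neurons, where 20% inhibition is an easily measured 100 pA. Budget generously for screening, because roughly nine cells in ten, and possibly many more, will not respond. Support for this amplitude is narrow, so establish that your own preparation gives large, stable currents.

Keep DMSO constant, and use vehicle repeats to determine recovery time, rundown and the coefficient of variation (CV). Take enough pulses per condition, n, to keep CV × √(2/n) below about 0.07. Calculate 1 − I(drug)/I(control) within each neuron, verify washout, and then fit your curves.

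Rank the analogues by apparent IC50, with confidence intervals. The values will not identify the molecular target or establish potency in basal V2R neurons.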